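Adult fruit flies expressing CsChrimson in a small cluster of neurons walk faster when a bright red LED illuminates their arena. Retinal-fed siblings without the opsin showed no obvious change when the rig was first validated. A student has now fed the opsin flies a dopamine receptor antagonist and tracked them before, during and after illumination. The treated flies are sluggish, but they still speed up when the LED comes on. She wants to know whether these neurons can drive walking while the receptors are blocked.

Start with what makes a fly speed up. For each session, define Δ as distance per minute during illumination minus distance per minute at baseline. Keep absolute units, since a sluggish baseline inflates percentages.

The LED activates the opsin, contributing S. It also reaches the eyes and may warm the fly, contributing L, in which we include any drift over time. Either term can depend on the treatment, t. Assuming that they add:

mean Δ(opsin, t) = S(t) + L(t)

mean Δ(control, t) = L(t)

The validation showed only that L is near zero without drug. The student has measured S(drug) + L(drug), and reading that sum as S(drug) assumes that L(drug) is also zero. Yet a light that barely affects an active fly might set a sluggish one walking. A fully blocked response would then appear to survive. Dark periods cannot settle this, because they remove both routes of light action together.

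The equations dictate the procedure.

1. Test opsin flies and opsin-free siblings on both drug and vehicle. Match retinal feeding, light power, previous exposure and the off, on, off sequence.
2. Compare the controls' Δ between treatments first. Pooling them could conceal a rise confined to drugged flies.
3. Subtract within each treatment: S(t) = mean Δ(opsin, t) − mean Δ(control, t). Attach a confidence interval.
4. Estimate attenuation as S(drug) − S(vehicle), the group × drug × phase interaction, choosing group sizes for this contrast from pilot variability.
5. Conclude that evoked walking survives only if S(drug) is reliably positive. If both genotypes speed up and the interval is wide, dependence is unresolved.

Evidence for this artefact comes from one drug, dose and setup in mice, and arousal is an untested explanation, so L(drug) must be measured in this arena. Until then, she can report only that walking increased and that a nonspecific light response cannot be excluded.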